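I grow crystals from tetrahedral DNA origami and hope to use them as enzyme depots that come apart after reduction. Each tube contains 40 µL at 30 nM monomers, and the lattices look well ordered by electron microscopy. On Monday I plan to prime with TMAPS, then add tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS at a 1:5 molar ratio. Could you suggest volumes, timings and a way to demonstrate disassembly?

The natural first attempt is the blend you describe, since BTDS would supply about 91% of the two precursors' silicon. Expect those crystals to stay intact in glutathione, though. That percentage describes what enters the tube. TEOS probably reaches a continuous, permanent network ahead of the slower, bulkier BTDS, letting the minor ingredient decide whether your depots open. Drop TEOS entirely and drive the coating with a generous amount of BTDS.

1. Dilute TMAPS 1:9 in methanol and add 0.75 µL to each tube. Shake at 4°C for 30 minutes.
2. Pipette in about 1.9 µL of BTDS, undiluted.
3. Bring the tubes to room temperature in stages over about eight hours, then leave them shaking overnight.
4. Give half of the crystals freshly made 10 mM glutathione for three hours, and hold the rest in buffer without it. Wash both sets.
5. Place both in magnesium-free Tris-acetate-EDTA for three hours or more. Include uncoated crystals to show that the challenge works, and TEOS-coated crystals to show what lasting protection looks like.
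6. Image all of them by electron microscopy. Only the uncoated crystals and the reduced BTDS crystals should have disassembled.

Judge the outcome after magnesium removal. Glutathione alone may leave paler crystals that still hold over half their silicon, even though they are no longer protected. Should your lattice collapse without reduction, it needs more BTDS and a longer coating period, so increase these until it holds.

Treat this as a starting point. The warning about blends rests on very few conditions, its mechanism is an inference, and laboratories do not all see the same behavior. You can check it for your tetrahedra by coating one spare tube with your original mixture and putting it through the same challenge.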